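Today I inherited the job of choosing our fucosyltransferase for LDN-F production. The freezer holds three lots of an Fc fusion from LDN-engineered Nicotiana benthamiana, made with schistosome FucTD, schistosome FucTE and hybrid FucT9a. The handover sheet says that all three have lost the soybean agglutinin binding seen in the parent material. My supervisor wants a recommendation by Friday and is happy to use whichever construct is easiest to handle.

Can I call this a tie? An antenna without GalNAc would look just as blank as LDN-F. I expect mostly LDN-F from FucTD and FucTE, whereas FucT9a can leave much of its fucose on terminal GlcNAc. That expectation rests on one carrier, so I need to measure ours. I will take spectra of PNGase A-released glycans before and after digestion with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Among the survivors, fucosylated GlcNAc sits 203 Da below LDN-F. I will divide each peak by the total digested glycan signal and choose on that basis.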